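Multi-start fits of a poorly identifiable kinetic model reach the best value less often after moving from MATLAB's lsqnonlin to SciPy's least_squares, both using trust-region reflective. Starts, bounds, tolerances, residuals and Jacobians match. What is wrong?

Probably nothing is wrong with your port, because the two solvers compute different steps despite the shared name. MATLAB solves the trust-region subproblem in the plane of the gradient and Newton directions, whereas SciPy defaults to an exact, full-space solution for dense Jacobians. The exact step can reach the best fit less efficiently, probably because it is more exposed to errors in the Gauss-Newton Hessian approximation. This doesn't hold for every model or implementation, so test it on yours.

First check your scoring, since SciPy's cost is half of MATLAB's resnorm. Then take 20 starts that succeed only in MATLAB and test these in turn:

1. Change the subproblem solver. Setting tr_solver="lsmr" gives a two-dimensional subspace method closer to MATLAB's. Try it with and without tr_options={"regularize": False}.
2. Check for early stopping. Equal tolerances do not mean equal stopping rules, which matters in flat valleys. Restart from the failed endpoints with ftol, xtol and gtol at 1e-12 and a larger max_nfev (status 0 means it ran out). If they reach the best value, termination was the problem.
3. Change the scaling. Compare x_scale=1 with x_scale="jac", and fit log parameters if you don't already.

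Plotting both objectives against iteration helps, since early divergence implicates the steps, while overlapping curves with one ending sooner implicate termination. Confirm any fix on your full set of starts, counting both successes and total Jacobian evaluations.

If the gap persists, try the Python optimizer Fides, which lets you choose the subspace (start with 2D) and boundary handling, or simply run more starts. Successes per CPU hour matter more than successes per start.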